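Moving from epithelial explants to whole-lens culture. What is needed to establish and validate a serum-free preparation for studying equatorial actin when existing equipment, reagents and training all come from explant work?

Your incubator, hood and dissecting scope will transfer, but your explant FGF dose will not. Young adult mouse lenses need only about 1 ng/mL FGF2 for a 24 hour culture. Even 5 to 25 ng/mL suppresses normal basal protrusions and tightens fiber tips, while omitting it produces extra protrusions and stress fibers. You also need injury-free dissection and whole-mount confocal imaging. Assuming mice or rats, add fine spring scissors, a smooth loop or wide-bore pipette, and glass-bottom dishes.

Open the globe from the back in warm medium, cut the zonules, and never grip the lens. Culture each in 1 to 2 mL of bicarbonate-buffered M199 with 0.1% BSA, 1 ng/mL FGF2 and antibiotics at 37 °C in 5% CO2, near 300 mOsm/kg, changing it daily. Discard lenses that turn hazy within a few hours, recording losses by group.

Start by fixing in 4% paraformaldehyde for 30 to 60 minutes, permeabilizing in 0.3% Triton X-100, and staining overnight with phalloidin and Hoechst. Avoid methanol, which ruins phalloidin staining. Stand lenses on edge in a small agarose well to image the equator. Cryosections are better for deeper fibers.

Validate by fixing one lens fresh and culturing its partner for 6 or 24 hours, with about five animals per time. Compare clarity, cell death, meridional row alignment and actin at matched positions, and include latrunculin as a positive control. Expect smooth hexagonal tips at the equator and lamellipodia further back. The best FGF2 dose may differ with batch, species or longer culture, so compare 0, 0.5, 1 and 5 ng/mL if these are altered. Clear lenses can still have altered actin, so work within the period when controls resemble fresh tissue.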